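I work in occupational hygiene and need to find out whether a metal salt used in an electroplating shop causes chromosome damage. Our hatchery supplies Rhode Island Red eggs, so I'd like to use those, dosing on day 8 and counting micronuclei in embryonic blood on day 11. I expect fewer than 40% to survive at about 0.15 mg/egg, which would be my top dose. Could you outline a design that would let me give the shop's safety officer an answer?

Start as you propose, since many genotoxins are picked up on day 8. However, do not accept a negative if strong toxicity arrives below about 1 mg/egg, which is a rule of thumb. Potassium dichromate, itself a genotoxic metal salt, is detected inconsistently on that schedule, and benzo[a]pyrene is missed. On day 9, eggs withstand about double the dichromate and ten times the benzo[a]pyrene, and both raise micronuclei. It seems likely, though unproven, that the earlier toxicity keeps doses too small.

If your counts are flat, proceed in this order.

First, check the later schedule in your breed. The little that is known about its benefit comes from those two compounds in White Leghorns, so Rhode Island Reds may differ. Find the day-8 limit for benzo[a]pyrene, using 0.03 mg/egg as a starting estimate. From a single batch, treat separate groups with that amount on day 8, that amount on day 9, and tenfold more on day 9. Compare coded day-11 smears with solvent controls.

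Should only the tenfold group be positive, postponing the dose is not enough unless you also increase it. Should both day-9 groups be positive while day 8 is negative, timing has its own effect. If the day-9 eggs just die or show nothing, calibrate the schedule for your flock before relying on its negatives.

Second, establish how much of your salt the eggs tolerate on day 9. Raise the dose stepwise from the day-8 limit and take the highest that leaves at least 40% viable. Measure this instead of borrowing dichromate's factor of two.

Third, test up to that dose with one day-9 application, sampling on day 11. Avoid treating on three successive days, which can increase the total without making detection better.

Until that retest is finished, tell the safety officer that a flat day-8 result is unresolved.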